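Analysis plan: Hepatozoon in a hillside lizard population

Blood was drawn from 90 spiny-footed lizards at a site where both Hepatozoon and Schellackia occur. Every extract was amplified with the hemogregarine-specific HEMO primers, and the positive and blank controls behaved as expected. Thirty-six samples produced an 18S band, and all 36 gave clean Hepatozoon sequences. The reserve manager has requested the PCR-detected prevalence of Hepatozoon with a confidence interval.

A sequenced PCR product mainly shows the template that its primers amplify best. That causes trouble with HepF300/HepR900, which were designed for Hepatozoon but favor eimeriorinids such as Schellackia in co-infected animals. A clean eimeriorinid read from that pair leaves Hepatozoon status open until a hemogregarine-specific PCR, melt-curve qPCR or positive smear settles it.

Here, all animals were screened with the HEMO pair from the outset. Schellackia lies outside the group those primers target, so its presence at the site gives no reason to reclassify or retest any sample. The results will be scored as they stand.

1. The 36 sequence-confirmed lizards will be entered as positive, and the other 54 as not detected.

2. Detected prevalence will be calculated as 36/90, or 40%, with a 95% Wilson interval of about 30% to 50%.

3. The report will name the tissue and primers. It will carry the usual note that conventional PCR can miss light infections, and it will make no claim about how common Schellackia is.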